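Finding rare bacteria in milk by sequencing means first getting rid of the animal's DNA, by bursting its cells and digesting what spills out. Ethanol preservation seems bound to expose the bacteria to the same fate. For unexplained reasons, enough of their DNA can come through anyway.

Researchers studying RNA meet a comparable surprise with Empigen, a detergent that removes loosely attached proteins. One assembly, the exon junction complex, grips RNA like a clamp and needs no artificial crosslinking to withstand it. In each field, a simple measurement is easily dismissed without being tried.

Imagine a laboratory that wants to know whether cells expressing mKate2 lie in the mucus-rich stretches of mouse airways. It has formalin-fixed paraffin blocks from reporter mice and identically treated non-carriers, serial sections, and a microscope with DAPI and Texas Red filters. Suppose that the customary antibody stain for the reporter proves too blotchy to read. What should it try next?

The antibody, like the crosslinking, is a workaround for a presumed loss. The reporter's own glow may have endured as the bacterial DNA does, if for different reasons, and weeks spent testing antibodies could be wasted.

As it happens, mKate2 can still fluoresce after formalin, embedding and dewaxing, with no antibody or antigen retrieval. Rehydrate a fresh section, add only the nuclear stain DAPI, and view it through Texas Red filters beside non-carrier tissue at equal exposure. Avoid Alexa Fluor 594 for the mucus, since reporter cells would be expected to swell its measured area. Use periodic acid-Schiff on the adjacent section instead.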